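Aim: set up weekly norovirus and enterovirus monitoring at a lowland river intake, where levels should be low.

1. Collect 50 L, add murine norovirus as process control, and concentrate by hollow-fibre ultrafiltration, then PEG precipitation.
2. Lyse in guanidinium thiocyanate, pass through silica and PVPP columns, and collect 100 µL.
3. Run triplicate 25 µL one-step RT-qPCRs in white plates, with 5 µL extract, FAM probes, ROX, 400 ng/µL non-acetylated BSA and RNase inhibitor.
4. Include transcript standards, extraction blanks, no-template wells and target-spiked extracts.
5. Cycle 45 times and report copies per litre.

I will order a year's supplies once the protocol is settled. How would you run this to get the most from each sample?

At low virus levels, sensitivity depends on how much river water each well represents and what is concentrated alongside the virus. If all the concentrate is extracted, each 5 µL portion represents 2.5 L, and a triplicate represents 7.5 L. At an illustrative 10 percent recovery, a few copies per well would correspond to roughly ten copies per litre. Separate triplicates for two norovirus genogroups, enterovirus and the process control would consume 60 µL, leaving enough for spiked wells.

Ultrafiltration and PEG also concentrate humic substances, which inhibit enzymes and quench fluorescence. Silica and PVPP reduce that load, but with litres of river behind each well, even a small surviving fraction could matter. What happens if the spiked extracts come up late every week? The plan would detect the problem but could only call its negatives inconclusive, and diluting tenfold would raise the uninhibited detection limit to about a hundred copies per litre. Getting the most from each sample therefore depends on how well the mix tolerates what remains, and nothing yet shows that BSA is enough.

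General principles do not say which additive works best here. It has been found experimentally in one-step RT-qPCR on water concentrates that BSA can leave RNA viruses almost as inhibited as they were without it, even after both columns. T4 gene 32 protein can lower their threshold cycles by several cycles, enough to turn a missed sample into a detection. Support is limited and mixed across laboratories, and cleaner extracts or tolerant mixes may gain less.

The plan should add gene 32 protein at 25 ng/µL to the BSA mix, for samples and standards alike. Confirm the benefit before buying in bulk by running the most inhibitory extracts and clean water, both spiked with target RNA, in triplicate with and without it. Keep the formulation with the fewest failures and least delay.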